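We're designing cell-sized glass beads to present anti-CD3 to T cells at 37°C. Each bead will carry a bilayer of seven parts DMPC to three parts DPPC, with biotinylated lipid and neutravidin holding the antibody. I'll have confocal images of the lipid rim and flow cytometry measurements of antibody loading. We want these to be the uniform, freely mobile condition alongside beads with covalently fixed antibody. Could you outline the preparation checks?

Your most important check is how fast the attached protein moves compared with protein on a fully fluid bilayer. Neither an even rim nor a loading measurement tells you that.

On flat glass, neutravidin on your mixture recovers completely after bleaching but diffuses about 15% more slowly. Jurkat cells stimulated on it centralize receptors later and show weaker tyrosine phosphorylation. On a wafer, limited imaging shows features under 300 nm appearing after coupling, small enough for a confocal to miss. These effects aren't established on beads, so test yours.

1. Coat one batch of beads with your mixture, neighbouring ratios and DMPC as the reference. Use the same anchor fraction throughout; 2 mol% DSPE-PEG2000-biotin works.

2. Attach labelled neutravidin and confirm comparable fluorescence per bead.

3. At 37°C, bleach a small patch on replicate beads, keeping bead size and patch geometry constant. Extract the diffusion coefficient and mobile fraction, allowing for the spherical surface and its finite pool of protein.

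4. Plot both against composition and find where they match the reference. On flat glass, this plateau spans 80–100% DMPC.

5. If uniformity is essential, image a flat version by atomic force microscopy at 37°C before and after coupling. Use 3 µm × 3 µm fields, incubating 1 µg of neutravidin in 300 µL PBS for 1 hour in the fluid cell. This describes the flat version and cannot certify the beads.

6. Any new features could be gel domains or protein clusters. Try warming, and image coated DMPC too. Reversible disappearance favours gel, while similar features on DMPC favour clusters.

If either mobility measure trails the reference by more than replicate scatter, make your beads from a composition well inside the plateau you find. Once both match, call them comparably mobile, and leave "uniform" out of their description.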